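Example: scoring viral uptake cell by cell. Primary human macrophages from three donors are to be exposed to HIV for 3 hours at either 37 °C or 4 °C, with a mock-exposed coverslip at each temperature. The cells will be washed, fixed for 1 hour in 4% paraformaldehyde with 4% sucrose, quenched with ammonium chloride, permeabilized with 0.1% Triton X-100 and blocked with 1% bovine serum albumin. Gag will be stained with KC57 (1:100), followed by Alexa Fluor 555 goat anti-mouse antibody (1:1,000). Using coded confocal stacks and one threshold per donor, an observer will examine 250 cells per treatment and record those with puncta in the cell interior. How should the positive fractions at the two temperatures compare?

Let's first ask what the virus can do at each temperature. At 37 °C, macrophages take particles into endosomes and macropinosomes, and three hours is enough for Gag to accumulate there. At 4 °C, particles can bind, but endocytosis and fusion essentially stop. Washing and fixation preserve that distinction, and Triton lets KC57 reach the Gag. We are seeing incoming material, since three hours is too early for appreciable new Gag synthesis.

Could we be counting something else? Macrophages have autofluorescent granules and Fc receptors, and albumin does not specifically block those receptors. To hide the difference, this background would have to put puncta above threshold in a large share of cells. But autofluorescence is generally weaker in this channel than in green, and the mock coverslips get the same antibodies at each temperature. With one threshold per donor, we will see that background directly, and it has little reason to favour the warm, virus-exposed cells.

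We should also consider surface virus that looks internal. Macrophages are thin at their edges and have deep membrane folds, while confocal axial resolution is roughly 0.5 to 1 µm. Some cold cells may therefore score positive. That would need to happen in most virus-bearing cells to erase the contrast, which is unlikely when we examine stacks through the thicker cell body.

So we expect a clearly higher positive fraction at 37 °C in each donor. The 4 °C fraction should be low, at or somewhat above mock, with most viral signal at the cell surface. The absolute percentages will depend on the dose and donor. After comparison with the matching mocks, we can read the excess at 37 °C as temperature-dependent uptake, although it does not establish productive infection.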